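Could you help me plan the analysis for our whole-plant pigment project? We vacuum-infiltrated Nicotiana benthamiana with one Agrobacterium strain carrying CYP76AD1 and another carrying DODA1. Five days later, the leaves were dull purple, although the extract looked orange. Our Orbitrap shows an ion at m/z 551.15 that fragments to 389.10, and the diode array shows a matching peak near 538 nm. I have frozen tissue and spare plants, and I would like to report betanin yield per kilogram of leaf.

Betanin, isobetanin and gomphrenin I have the same formula, lose the same glucose and all absorb near 538 nm, so even an Orbitrap cannot name your peak from those observations. With your two genes, I would expect mainly gomphrenin I. The plant has to provide the glucosyltransferase, and it probably modifies betanidin at position 6, whereas betanin carries its glucose at position 5.

1. Get both gomphrenin I and betanin standards, which matters more than anything else here. Gomphrena globosa flowers are a source of the first, and beetroot extract locates betanin and isobetanin.
2. Leave some spare plants uninfiltrated, and give others your two genes plus a betanidin or cyclo-DOPA 5-O-glucosyltransferase. Repeat your original treatment alongside them. Collect several leaves on several days, since product proportions vary.
3. Grind the tissue frozen and extract it on ice with 10 microliters per milligram of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid.
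4. Start with a C18 column and 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. Adjust this until the standards resolve.
5. Plot m/z 551.1 and 389.1. A 389 signal beneath a 551 peak is probably a fragment, and free betanidin may be too unstable to detect. Follow 470 nm and m/z 340.1 for vulgaxanthin I, which may contribute to your orange color.
6. Assign peaks by retention time, then spike separate aliquots with each standard. The right one increases the peak without dividing it. Your three-gene plants should contain betanin and essentially no gomphrenin I.

The evidence behind my prediction is limited, and the host enzyme is unknown, so finish these checks before attaching a name to your yield. Expect considerably less pigment than the complete pathway gives. If betanin is your goal, include the 5-O-glucosyltransferase in future batches.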